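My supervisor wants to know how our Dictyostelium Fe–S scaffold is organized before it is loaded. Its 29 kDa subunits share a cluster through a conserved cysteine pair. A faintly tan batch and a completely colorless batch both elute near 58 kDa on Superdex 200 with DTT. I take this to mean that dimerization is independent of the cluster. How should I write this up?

Hold off, because both batches could be held together by a stray metal in the cluster's position. Zinc would add no color, and DTT would leave its bridge standing. You may not have seen the apo protein yet. Three tests will decide.

Most importantly, soak the colorless batch overnight in room-temperature 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0. Compare it with an equally concentrated untreated sample on your calibrated column in degassed, reducing buffer, watching for a 29 kDa species.

Second, substitute alanine for the conserved cysteines and check folding. Monomer even without chelation ties the dimer to that site.

Third, take the chelator out and reload anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide. Desalt, then promptly size the products and assay iron and sulfide. Some wild type should become colored dimer, while the mutant should not.

With all three outcomes, report an apo monomer that dimerizes on loading. The bridging metal remains an inference until you compare elemental analyses before and after the soak.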